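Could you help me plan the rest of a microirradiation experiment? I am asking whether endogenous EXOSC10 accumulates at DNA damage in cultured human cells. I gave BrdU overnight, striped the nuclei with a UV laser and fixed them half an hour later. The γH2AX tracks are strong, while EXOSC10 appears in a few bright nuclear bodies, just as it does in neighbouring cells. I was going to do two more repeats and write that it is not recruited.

That conclusion could be a false negative. Those bodies are probably nucleoli, which hold so much EXOSC10 that real tracks are hard to see.

Repeat with 40 nM actinomycin D added one hour before irradiation. This preferentially inhibits RNA polymerase I and frees EXOSC10 into the nucleoplasm. Keep the dose low, because inhibiting polymerase II impairs recruitment. Confirm the redistribution in unirradiated cells, titrating if they are not HeLa, and check their background γH2AX. Then count the γH2AX tracks containing EXOSC10 at 30 minutes, with a drug-free irradiated dish alongside.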